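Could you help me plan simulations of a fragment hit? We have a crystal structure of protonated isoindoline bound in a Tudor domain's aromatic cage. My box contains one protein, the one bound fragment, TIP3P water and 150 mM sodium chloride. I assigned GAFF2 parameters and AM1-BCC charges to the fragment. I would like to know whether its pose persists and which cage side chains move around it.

You can treat this as an ordinary protein–ligand simulation. Isoindolinium needs extra attention when it serves as a cosolvent near 1 M, where its many copies can stack despite being charged and may need repulsive ring-centre dummies to stay mixed. Your box holds a single copy, so it has no other fragment to aggregate with. Keep your current topology.

Minimise the complex, warm it with restraints on the protein and fragment, and release those gradually while equilibrating at constant pressure. Then launch several independent replicas with different starting velocities, excluding equilibration from the analysis.

After aligning on the protein, track the fragment's heavy-atom RMSD from the crystal pose, allowing for its symmetry. Follow its hydrogen bonds and the distances from its nitrogen to the cage rings as well. To describe the protein's response, cluster on cage side-chain RMSD and compare pocket volumes and cross-cage distances between clusters.

Extend the runs if replicas disagree. A pose that persists is stable on the simulated timescale, although that alone does not establish its affinity.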